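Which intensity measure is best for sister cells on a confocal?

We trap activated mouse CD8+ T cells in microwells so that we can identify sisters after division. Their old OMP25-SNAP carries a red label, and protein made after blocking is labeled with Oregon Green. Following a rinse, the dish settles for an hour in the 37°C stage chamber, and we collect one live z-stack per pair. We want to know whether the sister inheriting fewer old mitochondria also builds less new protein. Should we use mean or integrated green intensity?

Best answer: Use integrated intensity, but changing when you image matters more. Mitophagy runs throughout that hour on the stage, and cells with little old label tend to lose green fastest. Sisters that made equal amounts can therefore look unequal, even within one image.

Find your pairs beforehand. After labeling, rinse two or three times with cold buffer and image immediately on a cooled stage. Verify that signal clearly exceeds tag-negative and freshly blocked controls, and rinse more if it does not. Use this first stack to estimate synthesis, accepting that some turnover has already happened.

Then treat time at 37°C as a degradation chase. Give parallel dishes 20 nM bafilomycin A or vehicle straight after labeling and image at 30, 60 and 120 minutes. For each sister, subtract time-matched tag-negative background to get S(t), then calculate retention as S(t)/S(0). Fading that bafilomycin slows supports lysosomal clearance, whether through quenching or digestion.

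Cooling is a reasoned precaution, so check that signal holds while cold. Check bleaching against fields imaged only once.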